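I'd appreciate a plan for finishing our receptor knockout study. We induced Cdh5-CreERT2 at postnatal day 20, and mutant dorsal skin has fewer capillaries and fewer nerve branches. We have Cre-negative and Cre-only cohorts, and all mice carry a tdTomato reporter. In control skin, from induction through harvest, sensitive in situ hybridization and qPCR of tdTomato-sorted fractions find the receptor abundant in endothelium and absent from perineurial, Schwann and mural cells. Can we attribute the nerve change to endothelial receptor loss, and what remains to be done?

Yes, the endothelial reading is appropriate. This driver becomes ambiguous when the targeted gene is also expressed in other cells it recombines, particularly the VE-cadherin-positive perineurium, where receptor loss can alter nerve branching. You have examined those populations by two methods across the relevant period, and they lack your receptor. Recombination there has no receptor expression to remove, so you do not need a Krt19-CreERT cohort. Finish the study in the ordinary way.

1. Document induction. Stain thick sections for CD31 and neurofilament, and record how much of the endothelium carries tdTomato. Expect some labeled, CD31-negative sheaths around nerve bundles. They do not change your conclusion, but use CD31 to measure vessels.

2. Confirm the knockout. Sort endothelial cells from mutants and controls, then assay the deleted exon or the protein. The reporter and your allele may recombine with different efficiencies.

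3. Include both control cohorts, given identical tamoxifen doses. Cre-negative mice account for the drug and the floxed allele, while Cre-only mice account for recombinase effects.

4. Sample the same region of the back at matching ages and hair cycle stages. Both nerves and vessels remodel as follicles cycle, so confirm the stage histologically.

5. Quantify capillary density and nerve branch points in coded confocal stacks of equal depth. Average the fields within each mouse, and compare animals.

6. Show the expression data beside the phenotype, since they are what justify naming the cell type.

If the differences hold, write that the receptor is required in endothelial cells for normal cutaneous nerve branching. Whether those cells signal directly to axons is a further question, because capillary loss could affect nerves through reduced blood supply. Measuring perfusion and establishing which change appears first would help you address it.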